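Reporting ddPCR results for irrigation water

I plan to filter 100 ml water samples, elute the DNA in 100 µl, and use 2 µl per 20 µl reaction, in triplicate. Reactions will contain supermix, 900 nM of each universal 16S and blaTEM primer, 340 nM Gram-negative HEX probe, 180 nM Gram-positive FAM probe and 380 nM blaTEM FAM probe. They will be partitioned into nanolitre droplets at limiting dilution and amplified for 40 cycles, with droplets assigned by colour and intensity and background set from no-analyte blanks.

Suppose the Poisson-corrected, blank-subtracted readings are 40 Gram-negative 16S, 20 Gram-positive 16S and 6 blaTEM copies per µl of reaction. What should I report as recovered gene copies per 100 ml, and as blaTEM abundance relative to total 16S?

Let's start with what lights a droplet: any amplifiable DNA matching the primers and probe, whether it came from a live cell, a dead cell or a reagent. If the water held no targets, we could still see positives, because polymerase preparations can carry bacterial 16S DNA and blaTEM from ampicillin-resistance plasmids. But that background also appears in our blanks and has been subtracted. Our smallest net signal is 120 copies per reaction, so fluctuations of a few contaminating copies would hardly move it.

Next we ask whether Gram-positive 16S could pass for blaTEM, since both use FAM. The roughly twofold difference in probe concentration is there to separate their intensities, and shared droplets could blur that separation. With droplets of about a nanolitre, though, only about 2% contain Gram-positive 16S and 0.6% contain blaTEM, so roughly one in ten thousand contains both by chance. That touches about 2% of the blaTEM count. Two 16S copies in one droplet won't double its brightness either, because endpoint fluorescence depends mainly on the probe supply. With distinct clusters on the amplitude plot, these errors are small.

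Now we scale up. Each reading is multiplied by the 20 µl reaction volume, divided by 2 µl of template and multiplied by 100 µl of eluate. That gives a factor of 1,000, and the eluate represents the whole 100 ml sample.

We report 40,000 Gram-negative 16S, 20,000 Gram-positive 16S and 6,000 blaTEM recovered copies per 100 ml. Total 16S is 60,000 copies per 100 ml, so blaTEM abundance is 0.10 copies per 16S copy, or 10%. We label this a gene-copy ratio, since both genes vary in copies per cell and it does not give the percentage of resistant bacteria.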